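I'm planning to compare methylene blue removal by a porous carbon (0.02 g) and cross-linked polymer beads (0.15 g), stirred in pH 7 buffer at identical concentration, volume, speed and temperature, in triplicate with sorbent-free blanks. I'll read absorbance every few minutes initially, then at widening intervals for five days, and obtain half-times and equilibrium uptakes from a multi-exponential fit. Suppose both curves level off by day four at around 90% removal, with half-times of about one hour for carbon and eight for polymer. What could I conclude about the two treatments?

If this comparison proved wrong despite clean blanks and tight triplicates, the fit would be a natural suspect, since neither control tests the equation. Different equations can fit equally well yet give different rate constants and extrapolated plateaus. Here, however, the plateau is observed, and readings bracket the point of 45% removal, so both quantities can be read directly from the curves. Another adequate equation might shift a half-time by roughly 10 to 20%, far short of eightfold. Only the individual exponential terms remain too model-dependent to interpret as mechanisms.

Sorbent-free blanks would also miss carbon fines entering the cuvette. These would add absorbance and understate removal, but with only a tenth of the starting absorbance left, their effect on final uptake must be modest. They are very unlikely to create the carbon's lead.

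The unequal masses matter because half-time and uptake per gram both depend on dose. More sorbent normally speeds removal, though, and the carbon is faster with 7.5 times less material, so dose cannot explain its advantage.

The two treatments therefore remove about the same fraction of dye, but the carbon reaches half its final uptake about eight times sooner. It also holds about 7.5 times more dye per gram at approximately the same residual concentration. These conclusions apply to the doses, particle sizes and conditions tested. Maximum capacities would require isotherms, and the eightfold difference is not an intrinsic ratio of binding rates.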